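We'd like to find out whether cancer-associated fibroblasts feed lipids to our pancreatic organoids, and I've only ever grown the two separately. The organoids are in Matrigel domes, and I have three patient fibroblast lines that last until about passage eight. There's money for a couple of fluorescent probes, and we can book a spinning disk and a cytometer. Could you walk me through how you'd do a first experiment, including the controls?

I'd preload the fibroblasts with a fluorescent fatty acid and look for it in the organoids. Buy BODIPY 558/568 C12 and a far-red EpCAM antibody.

1. Expand and freeze all three lines early, and use matched passages, ideally three to five.
2. Label fibroblasts overnight with 1 to 2 µM probe. Wash three times with 0.1% fatty-acid-free BSA, then rest them for an hour in fresh medium.
3. Mix them with organoid fragments in fresh domes, starting at about two fibroblasts per tumor cell. Use organoid medium without A83-01, which alters fibroblast state.
4. Image at 6, 24 and 48 hours, looking for droplets inside organoid cells.
5. At 24 hours, dissociate with TrypLE and measure median probe fluorescence in live, EpCAM-positive singlets. DAPI and strict doublet gating exclude dead cells and attached fibroblasts.

Include unlabeled co-cultures for background, directly labeled organoids as a positive control, and organoids given the final wash to check carryover. Also mix labeled fibroblasts with organoids just before dissociation, which reveals transfer during processing. Pilot one line, then repeat with all three as biological replicates.

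If you see transfer, test whether contact is needed with Transwells and fresh, unfiltered conditioned medium in parallel. Clear the medium of cells at 300 g for five minutes, keeping any floating lipid. A 0.4 µm insert may hold back large vesicles or released droplets, so a negative there doesn't prove contact is required. Matrigel may also trap them, so try the medium on organoids in suspension too. Transfer alone doesn't prove feeding, so follow up by asking whether fibroblasts support growth in lipid-poor medium.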